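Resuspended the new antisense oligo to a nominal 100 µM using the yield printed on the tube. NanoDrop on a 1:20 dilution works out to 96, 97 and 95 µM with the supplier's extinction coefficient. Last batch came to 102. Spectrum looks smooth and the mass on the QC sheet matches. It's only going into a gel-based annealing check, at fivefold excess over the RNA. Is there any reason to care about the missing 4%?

No, 96 µM is as good as 100 here. A 4% gap is within the combined uncertainty of the supplier's yield, your pipetting and the NanoDrop, as is the difference from the last batch. Your fivefold excess becomes 4.8-fold, which won't change what you see on the gel. Write 96 µM on the tube and go ahead with the volumes you planned.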